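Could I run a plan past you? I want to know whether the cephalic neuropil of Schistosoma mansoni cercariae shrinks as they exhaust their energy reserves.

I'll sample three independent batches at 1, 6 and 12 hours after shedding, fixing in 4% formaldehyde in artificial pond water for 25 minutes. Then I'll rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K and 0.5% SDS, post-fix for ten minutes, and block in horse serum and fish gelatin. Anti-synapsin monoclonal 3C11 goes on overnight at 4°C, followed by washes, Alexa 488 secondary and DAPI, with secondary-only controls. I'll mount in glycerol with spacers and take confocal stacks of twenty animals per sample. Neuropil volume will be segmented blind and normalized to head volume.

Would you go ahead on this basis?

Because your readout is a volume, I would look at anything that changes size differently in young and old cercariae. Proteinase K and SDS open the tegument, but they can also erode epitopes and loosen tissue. Is your digestion mild enough to spare synapsin? The dose alone cannot tell you. Experiments with cercariae, though few so far, indicate that this stain is sensitive to Proteinase K, probably through epitope loss, whereas detergent alone gives good access.

As written, you would probably see crisp nuclei around a dim or missing neuropil. You might blame penetration and digest harder, or segment the remnants and mistake uneven signal loss for shrinkage. Staining one aliquot with the enzyme and one without would reveal the cause.

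Before collecting the time course, I would drop the protease in favor of 1% SDS in PBS for 20 minutes at room temperature, and lengthen the initial 4% formaldehyde fixation to two hours. Then block and stain as planned.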